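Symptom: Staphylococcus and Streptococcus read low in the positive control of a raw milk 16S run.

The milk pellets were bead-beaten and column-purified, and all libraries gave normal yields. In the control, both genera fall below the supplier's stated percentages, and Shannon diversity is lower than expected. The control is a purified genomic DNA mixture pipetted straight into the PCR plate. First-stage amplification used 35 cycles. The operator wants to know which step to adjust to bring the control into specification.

This pattern can come from extraction when intact cells are beaten without prior digestion by lysozyme, mutanolysin and proteinase K. This control, however, entered the workflow as free DNA. It had no walls to break and never passed through the beater, so changing lysis cannot correct it. Follow ordinary amplification and analysis troubleshooting.

1. Confirm that the expected percentages refer to 16S copies rather than cell numbers or DNA mass.
2. Inspect the no-template control, and look for unexpected genera in the positive control.
3. Repeat the PCR with a fresh aliquot at 20, 25 and 30 cycles. Excess cycling can reduce apparent diversity. Adopt the lowest number that still reliably amplifies your sparsest milks.
4. If the deficit persists, check primer matches, read losses during filtering and taxonomic assignments for both genera.

Accept the correction once the control meets its usual tolerance.

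A passing DNA control does not validate extraction of the milks themselves. Evidence on enzyme pretreatment differs among laboratories, and that separate question is checked by extracting replicate milk portions both ways.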